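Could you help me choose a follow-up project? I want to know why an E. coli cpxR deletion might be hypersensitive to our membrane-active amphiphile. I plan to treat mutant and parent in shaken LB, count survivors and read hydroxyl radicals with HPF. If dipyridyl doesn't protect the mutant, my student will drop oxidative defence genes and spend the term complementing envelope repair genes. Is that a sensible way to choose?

That rule could discard the right genes. With the membrane-active compound SM10, dipyridyl increases death, HPF signal and DNA breaks in one aerobically grown E. coli strain at least, despite being nonlethal alone. Other labs see protection with other agents, so test your own pairing.

For both genotypes, cross solvent and amphiphile with 0, 250 and 500 µM dipyridyl, using three independent cultures and unstained controls. Disregard the chelator test if killing increases or HPF fails to drop. An absence of protection is interpretable only when HPF is back at baseline.

Then, regardless of the outcome, treat both strains with and without oxygen and with no chelator. Use anaerobic starters, sealed vials of argon-purged LB and a strict aerobe that must not grow. If the mutant's disadvantage shrinks, keep both gene sets, because either reactive oxygen or altered metabolism could be responsible. If it persists with little HPF signal, the hypersensitivity does not require reactive oxygen, and your student should start with envelope repair.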